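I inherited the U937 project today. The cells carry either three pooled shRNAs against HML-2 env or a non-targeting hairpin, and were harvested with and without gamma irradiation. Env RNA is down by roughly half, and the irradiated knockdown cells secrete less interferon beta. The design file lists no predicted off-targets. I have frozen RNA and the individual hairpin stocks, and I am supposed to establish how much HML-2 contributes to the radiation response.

These readings come from a circuit that may loop back on itself. Endogenous retroviruses make double-stranded RNA, which activates interferon and NF-κB, which can drive retroviral promoters. Lowering HML-2 could therefore quiet unrelated families, and the design file would never show it. Support for such spread is slim and the loop is unproven, so I need my own measurement.

Lacking expression data, I will start with HERV9NC, HERV4 and HERVK3, then add two distant families I can detect. I will cluster each family's aligned copies and put primers in conserved stretches, checking that they cannot amplify HML-2. Each hairpin gets tested alone, with and without irradiation, alongside no-reverse-transcriptase wells.

The fraction remaining is 2^(−ΔΔCt), normalized to reference genes and the non-targeting line. A loss of a quarter would matter to me, so "spared" requires a confidence interval entirely above 0.75.

If others drop, I will write that targeting HML-2 reduced several families and weakened the response. If they hold, my specificity claim covers only those I measured.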